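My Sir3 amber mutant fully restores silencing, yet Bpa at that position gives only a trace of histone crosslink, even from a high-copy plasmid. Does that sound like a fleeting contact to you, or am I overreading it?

You're probably overreading it. Bpa yield depends heavily on geometry and neighbouring residues, so stable contacts often give only a trace. Rescue suggests that the substitution is tolerated, which may simply mean it sits at the edge of the interface.

I'd consider these explanations, in order:

1. The position is poorly placed. Bpa needs a C-H bond within about 3 angstroms of its carbonyl oxygen and favours methionine. Try four to six nearby surface positions, guided by the BAH-nucleosome structure if your site is in that domain.

2. Most of your Sir3 isn't on nucleosomes. Silent chromatin is limited, so high-copy expression may mostly add free protein. Enrich the adduct by immunoprecipitating Sir3, then blot for individual histones.

3. Little full-length, Bpa-containing protein is made. A modest amount of Sir3 can restore silencing, so compare levels with wild type, with and without 1 mM Bpa. If they are low, try 2 mM Bpa or a better synthetase/tRNA plasmid. Rescue without Bpa would point to background readthrough or an active truncated fragment. If your plasmid carries LEU2, check for a leucine tRNA gene just upstream (463 nucleotides before the start codon in pESC-LEU). It can sharply reduce Bpa incorporation, though the mechanism and its effect in other vectors are uncertain. If present, delete it, sparing the LEU2 promoter, and compare crosslinking.

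4. The adduct is underproduced or lost. Try 5, 15, 30 and 60 minutes at 365 nm in a thin, chilled cell layer. Use TCA or alkaline lysis followed by SDS, since native extraction can leave chromatin in the pellet.

The quickest way to sort these out is one blot of denatured whole-cell extracts comparing your site and a few neighbours, with no-UV and no-Bpa controls. Keep any Sir3 tag at the C terminus, because its acetylated N terminus matters for nucleosome binding. A strong neighbour points to geometry, while uniformly weak adducts despite good Bpa-dependent expression point to occupancy, irradiation or recovery.

Even a trace is meaningful if it needs both Bpa and UV and falls when Sir3 recruitment is disrupted, for example by deleting SIR4. If every site stays weak, try azidophenylalanine or purified Sir3 with nucleosomes. To call the contact fleeting, you would need kinetic evidence, such as an off-rate measurement.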